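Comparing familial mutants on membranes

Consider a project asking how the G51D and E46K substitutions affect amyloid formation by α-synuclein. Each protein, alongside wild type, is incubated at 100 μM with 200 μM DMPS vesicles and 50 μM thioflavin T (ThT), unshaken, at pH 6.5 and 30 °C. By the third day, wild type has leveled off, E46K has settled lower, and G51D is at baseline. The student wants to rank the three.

The plate should stay in the reader, because this order can reverse. Slow variants may rest at baseline or on temporary plateaus for 200–300 h, then become 50 or more times brighter than wild type.

Program 600 h and collect at least 400 h, using foil-sealed nonbinding plates with 0.01% sodium azide. Keep the wild-type plateau below 1% of the detector range, restarting if necessary, since a saturated signal resembles a plateau. Take a starting circular dichroism spectrum, then examine spare wells by circular dichroism and electron microscopy at 200, 400 and 600 h. Fibrils can widen and gain β-sheet at constant fluorescence.

After 400 h, consider stopping only when every variant has risen and then held level for about 100 h, although this cannot prove completion. Report each transition's midpoint and height, with rankings at several shared times. Confirm late rises through independent preparations, a stronger 218 nm β-sheet signal and visible fibrils. Brightness does not measure yield.

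These timings come from one laboratory, so other conditions require a long pilot.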